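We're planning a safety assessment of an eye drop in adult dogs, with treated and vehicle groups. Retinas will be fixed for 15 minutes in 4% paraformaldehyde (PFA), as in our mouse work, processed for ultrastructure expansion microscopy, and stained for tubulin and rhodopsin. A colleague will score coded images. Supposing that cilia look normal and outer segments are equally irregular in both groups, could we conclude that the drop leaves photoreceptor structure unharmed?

Scorer bias would be the first objection from most readers, and coding the images answers it.

The difficulty is that you would be seeking injury in something that the preparation itself can injure. When processing disrupts a fragile structure in every sample, groups look alike whatever their original condition, and matched controls cannot recover the lost information.

That applies to dog outer segments after such brief fixation. They fragment and swell unevenly, probably for want of stabilization of their membrane stacks, although the adjoining cilia are spared. Real toxicity could disappear into this background, so your error would be towards calling the drop safe. You could conclude something about the cilia, but little about outer segments.

To make a negative result informative, fix both groups' eyecups in 4% PFA for 3 hours, followed by 2% PFA for 24 hours. Leave denaturation at 90 minutes and 95°C. Rod and cone outer segments are better preserved, while expansion stays about fourfold and ciliary proteins stay in place. Add cone arrestin staining, and confirm that vehicle outer segments resemble those in unexpanded sections before comparing groups.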